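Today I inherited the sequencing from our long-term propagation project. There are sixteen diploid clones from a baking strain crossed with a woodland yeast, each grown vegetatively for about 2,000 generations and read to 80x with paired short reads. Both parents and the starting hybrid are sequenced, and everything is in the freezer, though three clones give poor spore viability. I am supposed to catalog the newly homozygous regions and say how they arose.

Before I name mechanisms, I need to know which regions exist. A misaligned stack of reads could hide one allele at three neighboring SNPs, and that would look just like a conversion, even at 80x.

I'll take ancestral heterozygous sites callable in all sixteen clones, build same-parent runs, and check depth for lost DNA. Only runs reaching ten SNPs before merging go into the catalog. I'll filter on markers rather than base pairs, since a short, SNP-rich tract can be well supported. Everything else goes on a candidate sheet without a mechanism.

Ten may not suit our pipeline, so I'll thaw several fertile clones and sequence four sister spores from each. Calls that segregate 4:0 stand, and those giving 2:2 or 3:1 fall. I'll calculate the fraction that fall at each marker count and put the cutoff just above the largest count with a failure. The three poorly fertile clones get the same cutoff, since they were sequenced alike.

My summary will give totals at several cutoffs and note that true small events are undercounted.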